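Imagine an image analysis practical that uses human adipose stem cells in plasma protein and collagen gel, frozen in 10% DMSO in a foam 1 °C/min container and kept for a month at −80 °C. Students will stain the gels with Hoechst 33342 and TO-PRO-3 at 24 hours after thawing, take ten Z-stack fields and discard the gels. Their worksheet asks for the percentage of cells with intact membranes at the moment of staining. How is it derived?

The container's real cooling curve and a 96-hour follow-up matter when next-day viability is taken as evidence that constructs will recover. This worksheet asks only about membranes at the time of staining, and the gels have no further use. The ordinary count answers that directly.

Hoechst 33342 crosses intact membranes and labels every nucleus. TO-PRO-3 reaches a nucleus only when the cell's membrane is damaged. Each imaged cell therefore carries either Hoechst alone or both dyes.

Let N be the number of Hoechst-labelled nuclei summed over the ten stacks, counting each nucleus once even if it spans several slices. Let D be the number of those that also carry TO-PRO-3. Then N − D cells have intact membranes, and

percentage intact = 100 × (N − D)/N.

Summing before dividing gives every cell equal weight. Both counts come from the same imaged volume, so gel shrinkage cancels out of the ratio. Students should calculate this value and report it as membrane integrity 24 hours after thawing.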